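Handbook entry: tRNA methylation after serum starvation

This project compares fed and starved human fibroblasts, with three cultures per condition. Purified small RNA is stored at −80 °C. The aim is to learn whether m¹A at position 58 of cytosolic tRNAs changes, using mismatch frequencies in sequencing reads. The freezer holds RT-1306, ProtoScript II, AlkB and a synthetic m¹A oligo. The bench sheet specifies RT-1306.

1. Confirm the target base before choosing the enzyme. Rankings can mislead when borrowed from another modification. For m³C, ProtoScript II is the starting choice because it reads through and misincorporates well despite its M-MuLV origin. Here the target is m¹A, for which RT-1306 was evolved, so follow the bench sheet.
2. Add the oligo before ligating the 3′ adapter, so that a known positive accompanies every sample.
3. Demethylate a portion with AlkB. Mismatches caused by m¹A should decline, whereas genomic variants will persist.
4. Copy both portions with RT-1306 under its established conditions. Use one master mix, because reaction conditions affect mismatch rates.
5. Attach the second adapter to the cDNA, which keeps truncated molecules in the library.
6. Divide non-A calls by coverage at position 58, and calculate AlkB sensitivity as 1 − (treated rate / untreated rate) to confirm that the signal is removable.
7. Compare fed and starved cultures against the variation among replicates. Report relative changes, since absolute occupancy requires calibration.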